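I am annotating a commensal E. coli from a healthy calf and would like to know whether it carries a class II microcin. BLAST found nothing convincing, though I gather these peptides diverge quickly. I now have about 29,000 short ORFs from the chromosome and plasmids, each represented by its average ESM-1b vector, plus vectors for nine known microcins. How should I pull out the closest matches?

Averaged ESM-1b vectors differ in magnitude, which cosine similarity ignores. That may be why cosine can bury a real microcin among so many ORFs, whichever query you use. Keep your vectors unnormalized and rank by Manhattan distance, Σ|qᵢ − xᵢ| for query q and ORF x, smallest first. Euclidean distance also works, but unit normalization turns it back into the cosine ranking. Experience varies between labs, so first confirm that your queries place a known microcin in the top five of its whole genome, excluding self-matches. Until that passes, finding nothing means little.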